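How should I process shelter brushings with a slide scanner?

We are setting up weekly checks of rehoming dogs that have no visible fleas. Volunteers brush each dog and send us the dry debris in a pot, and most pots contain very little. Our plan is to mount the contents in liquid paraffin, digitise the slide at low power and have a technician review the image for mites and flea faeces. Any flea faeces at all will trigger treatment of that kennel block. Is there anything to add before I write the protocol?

The dirt in those pots starts as blood that a flea has swallowed and excreted. A dog with very few fleas may contribute only one or two crumbs of it, surrounded by scale and grit. Your scanner will photograph the crumbs, but the technician must still notice them, just as at an eyepiece.

That is the weak point. With dog brushings, ordinary microscopy can miss close to half of the positives obtainable by also using wet paper, mostly in lightly contaminated samples. The likely reason is that water spreads the blood into an obvious stain, while oil leaves a tiny speck. I would write the protocol this way.

1. Have volunteers brush the whole dog vigorously with their fingertips over a clean surface, avoiding bloody crusts.
2. Take out the hair and divide the debris in two before any liquid touches it. Include pots that look clean.
3. Sprinkle one portion over white blotting paper, add three drops of water and time ten minutes of drying.
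4. Mount the other portion in paraffin and image the whole coverslip. Review it in rows, with detail at least equal to ×40 total magnification, for dark red commas or rounded particles, mites and eggs.
5. Knock the debris off by tapping the back of the paper, then look for reddish halos.
6. Flag the dog if either portion gives even one halo or typical particle. Enter "not detected" only when neither does.

Expect some disagreement, since a single crumb can go only one way. If paper alone is positive, have someone check for scratched or bleeding skin. Halving also reduces your material for mites, so resample suspicious dogs with negative slides. If you can manage only one flea dirt test, keep the paper.

The evidence is limited and concerns conventional microscopes. Store the two results separately to see how your scanner compares, remembering that neither gives you the true infestation status.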